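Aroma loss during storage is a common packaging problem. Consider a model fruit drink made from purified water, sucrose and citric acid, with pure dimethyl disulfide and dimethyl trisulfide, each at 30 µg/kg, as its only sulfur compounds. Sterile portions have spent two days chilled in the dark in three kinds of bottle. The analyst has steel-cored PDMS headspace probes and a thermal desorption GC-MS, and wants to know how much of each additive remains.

Use the PDMS probes with a 120-minute extraction. Steel-cored samplers are a concern when a sample contains methanethiol, which they can miss and may convert into extra polysulfide. Such samples call for a thin-film SPME device together with a glass-jacketed PDMS stir bar. This drink, however, was formulated with two stable sulfides and no thiol. The ordinary probe is adequate and often gives better repeatability.

Begin by conditioning the probes under nitrogen according to the supplier's instructions, and run a blank to exclude carryover. Weigh 3 g of drink into a 20 mL vial, add internal standard and seal. Expose the probe to the headspace at 40 °C, keeping its depth and timing identical throughout. Sample replicate bottles of each kind, and include freshly prepared drink as the reference.

Transfer the probe to a desorption tube. With a splitless flow of 50 mL/min, a workable program starts with 1.5 minutes at 30 °C, climbs at 100 °C/min and ends with five minutes at 240 °C. Focus the vapors on Tenax TA at −10 °C. Release them by holding the trap at 240 °C for five minutes, without a split, onto a 60 m wax column.

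Prepare calibrants in the same sugar and acid base, because the matrix affects partitioning into the headspace. From the slope S and the standard deviation σ of the lowest calibrant's response, estimate the detection limit as 3σ/S and the quantitation limit as 10σ/S. Support any result under 5 µg/kg with spiked samples.

Sampler performance is not consistent between laboratories, so confirm recovery and precision locally at about 10 µg/kg. Then divide each stored concentration by the fresh concentration, and read the result directly as the fraction retained.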